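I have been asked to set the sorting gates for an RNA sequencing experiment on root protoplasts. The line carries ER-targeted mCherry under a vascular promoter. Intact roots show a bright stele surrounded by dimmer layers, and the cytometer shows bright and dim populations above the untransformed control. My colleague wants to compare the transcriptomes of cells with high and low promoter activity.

First I need thin confocal sections through the dim cells' nuclei in intact roots, exposed for those cells. This construct can also yield free mCherry that crosses plasmodesmata, and the sorter would count recipients as expressers. A network around a dark nucleus supports expression. Filled nuclei and cytoplasm, fading away from an ER-labeled stele, suggest import, although weak expression remains possible. In that case, my "low activity" sample might just be neighboring tissue. No established intensity cutoff fixes this, so I would check the boundary with ER-targeted YFP and sort that line instead.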